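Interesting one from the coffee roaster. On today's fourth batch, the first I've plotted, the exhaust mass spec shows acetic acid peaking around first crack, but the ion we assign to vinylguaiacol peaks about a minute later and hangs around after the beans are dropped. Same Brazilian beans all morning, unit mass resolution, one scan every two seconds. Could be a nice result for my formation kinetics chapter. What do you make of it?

My first suspicion is that vinylguaiacol is sticking in the sampling line. It is much less volatile than acetic acid, so a cool spot or tarry filter could produce both the delay and the tail. Later formation is plausible, but signal after the drop must come from something other than the roasting beans, unless the cooling tray shares that exhaust.

Plot the first three batches now, aligned on first crack. A lag or baseline that grows through the morning points to accumulating deposits, though a constant lag doesn't clear the line. Then inject a brief pulse of both compounds at the probe with the roaster hot and empty. If the lag reappears, replace the filter, shorten the line and heat it throughout to around 180 °C, if its materials allow. Any remaining delay can be included in your kinetic fit using that pulse response.

If both arrive together, check the assignment, since m/z 150 may include other compounds at unit resolution. With electron ionisation, 135 should track it, and timed sorbent tubes analysed by GC-MS would settle the matter.

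For the chapter, pull beans every 30 seconds around first crack, quench them and measure their vinylguaiacol. That separates formation from release, which exhaust measurements alone cannot do.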